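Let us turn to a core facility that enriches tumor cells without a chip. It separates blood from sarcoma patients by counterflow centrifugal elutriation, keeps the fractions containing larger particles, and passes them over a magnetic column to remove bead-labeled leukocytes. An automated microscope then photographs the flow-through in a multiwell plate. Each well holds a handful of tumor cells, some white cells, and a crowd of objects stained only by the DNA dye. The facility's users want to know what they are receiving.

You may be running through a list of unusual blood cells, starting with erythroblasts. Before you do, ask whether these objects have to be cells at all. A bare nucleus can be large enough to land in the collected fractions. It then passes through the column because the antigens that beads bind were lost with its plasma membrane. For the same reason, you could keep adding lineage antibodies and still leave something like half the background unnamed.

So give those nuclei a signal of their own. Fluorescent concanavalin A binds mannose-containing sugars, including those in the nuclear envelope. Put it in a panel with your DNA dye, tumor markers, CD45/CD16, glycophorin A and CD41, and take a brightfield picture of every field.

Calibrate before you count, because this lectin can also stick to cell surfaces. Prepare wells of intact cells and wells of isolated nuclei, and titrate until you can draw a threshold between them. If you fix the plates, try the lectin beforehand and make sure the distinction lasts. Permeabilizing first would expose membranes inside whole cells.

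Now remove tumor-marker-positive objects from the tally and ask which single stain each remaining object carries. Concanavalin A alone identifies a bare nucleus. CD45/CD16 alone identifies a leukocyte, and glycophorin A alone an erythroblast. CD41 alone identifies a megakaryocyte if it outlines the whole membrane and the morphology agrees. Ignore scattered CD41 dots, which are platelets. Anything else is unclassified and could include tumor cells lacking your markers.

Give users each count per milliliter of blood processed and as a fraction of all DNA-positive, tumor-marker-negative objects. Check by eye that your nuclei lack cytoplasm, and run healthy blood the same way. These four categories can exceed 90% of the background, so a large shortfall should send you back to your stains and thresholds first.

Treat the proportions as provisional. Their support is narrow, and a different size cutoff, red-cell lysis or weaker depletion could change the ranking, so the facility must measure its own.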